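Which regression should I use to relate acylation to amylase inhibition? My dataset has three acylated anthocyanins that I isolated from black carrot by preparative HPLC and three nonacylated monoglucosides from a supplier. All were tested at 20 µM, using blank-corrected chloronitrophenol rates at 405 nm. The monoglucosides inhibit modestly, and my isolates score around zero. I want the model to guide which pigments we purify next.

All your zeros come from black carrot. Its isolates, acylated or not, can raise apparent chloronitrophenol release enough to erase modest inhibition, even after HPLC and blank correction. Any regression could therefore mistake sample origin for an acylation effect.

First remeasure all six by single-injection calorimetry. Equilibrate about 1 mM substrate (S0) at 37 °C with and without 100 µM pigment, then inject amylase to about 5 nM. Record baseline-corrected power P until it dies away. Its running integral is Q, and its full integral, Qtot, should resemble the control's. Compare rates, S0 × P/Qtot, at equal remaining substrate, S0 × (1 − Q/Qtot).

Then repeat at 20 µM. If your isolates inhibit there by heat alone, use calorimetric values throughout the model.

Don't assume acylation will prove beneficial, either. Labs have reached conflicting rankings for black carrot, so test your own material against cyanidin-3-glucoside at verified concentrations, with one enzyme, substrate, and pH.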